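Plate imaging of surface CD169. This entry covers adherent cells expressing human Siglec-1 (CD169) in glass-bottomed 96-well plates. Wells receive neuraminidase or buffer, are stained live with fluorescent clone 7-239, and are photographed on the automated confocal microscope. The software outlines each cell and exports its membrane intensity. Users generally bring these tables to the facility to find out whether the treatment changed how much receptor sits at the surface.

Include wells stained with clone 7D2, and base statements about abundance on those. Sialic acids on a cell can mask its own Siglec-1 from 7-239, even though this antibody binds at nanomolar concentrations. Removing them should brighten the membrane without any added receptor. This happens during staining, so a microscope inherits the same bias as a cytometer.

1. Prepare matched enzyme and buffer wells. Start with 0.4 U/ml Clostridium perfringens neuraminidase for one hour at 37 °C. Confirm reduced MAL-II staining in spare wells, because a failed digestion could resemble an absence of masking.
2. Give 7-239 and 7D2 separate wells within each treatment, because probes can alter one another's binding. Both clones block ligand binding, but 7D2 changes little on desialylation, so a blocking claim on a datasheet cannot guide a substitution.
3. Titrate each clone under both treatments. A plateau in buffer wells does not establish that all receptors are labeled.
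4. Hold exposure constant for each clone and subtract background from the median membrane intensities, so that ratios reflect bound antibody.
5. Calculate R = corrected enzyme median / corrected buffer median for each clone, then divide R for 7-239 by R for 7D2. A value repeatedly above one, with 7D2 nearly steady, indicates better access to a similar amount of receptor.
6. Test GM3 liposome binding in further wells, with and without Siglec-1 blockade, because unmasking should increase specific ligand binding too. Do not divide this signal by 7-239 intensity, which would cancel part of the effect.
7. If both clones brighten substantially, use surface biotinylation and immunoblotting, because abundance may really have changed.

The index is uncalibrated and 7D2 is only an approximate reference. The supporting evidence is limited to flow cytometry in one overexpressing line, so establish the size of the shift on your own plates.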